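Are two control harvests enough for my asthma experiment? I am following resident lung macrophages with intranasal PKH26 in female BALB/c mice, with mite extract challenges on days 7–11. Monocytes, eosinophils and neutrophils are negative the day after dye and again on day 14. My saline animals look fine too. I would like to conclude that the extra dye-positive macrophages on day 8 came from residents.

Those controls miss both the time and the cell type that matter. Dendritic cells can acquire PKH26 temporarily during allergen challenge, possibly by eating labeled cells, while monocytes and granulocytes remain negative. Any that fall in your macrophage gate will be counted as residents.

Examine three or four labeled, challenged mice on day 8, and ideally another group on day 11 or 12. Include labeled saline mice, plus a challenged mouse without dye for the threshold. Distinguish dendritic cells from macrophages with CD64 and MerTK first, then record the number and percentage positive in each population. If dendritic cells exceed control levels, exclude them more strictly and see whether your day 8 increase survives. Dye alone would then be insufficient evidence of residency.

Compare alveolar and interstitial macrophages with their own starting fractions, since intranasal dye can label both gates. Rising counts at a steady fraction suggest proliferation, which Ki67 can support. The timing of uptake is poorly mapped, so do not rely on a single clean day.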